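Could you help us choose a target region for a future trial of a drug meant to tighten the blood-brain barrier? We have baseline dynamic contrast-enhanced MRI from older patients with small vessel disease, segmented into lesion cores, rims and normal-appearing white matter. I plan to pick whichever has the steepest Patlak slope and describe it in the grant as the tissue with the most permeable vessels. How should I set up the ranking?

Base the choice on regional plasma volume (vp) together with slope contrasts both adjusted and unadjusted for it. The slope reflects vessel surface as well as permeability, so the steepest region need not have the most defective barrier.

First, sample normal-appearing tissue at a similar depth to the cores and rims. Then plot slope and vp for all three. They often increase together towards lesions in the general elderly population, but findings vary among labs, so check yours. In patients like these, lesion vp can be lower than in normal-appearing tissue, and both measures can dip in rims.

Estimate the core and rim contrasts in a mixed model with patient as a random effect. Refit that model with vp and note how much each changes.

Don't discard a candidate because its contrast disappears. Lesions can contain fewer, wider vessels with less surface, and adjustment can conceal a true rise in permeability. A surviving contrast doesn't prove one either.

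Ranking by permeability requires a separate surface estimate, such as vessel architecture imaging provides. With your present scans, justify the target by leakage per tissue volume.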